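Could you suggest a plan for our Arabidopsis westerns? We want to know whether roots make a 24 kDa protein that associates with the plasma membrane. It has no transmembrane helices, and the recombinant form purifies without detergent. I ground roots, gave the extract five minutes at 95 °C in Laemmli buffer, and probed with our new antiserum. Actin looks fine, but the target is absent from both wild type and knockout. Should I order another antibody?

Test the heating step before ordering anything. Boiling in SDS can erase the signal of even a small, soluble, membrane-associated protein while actin survives.

Extract wild-type and knockout roots on ice with protease inhibitors, add reducing Laemmli buffer, and divide each sample. Keep half at room temperature for 10–15 minutes and give half five minutes at 95 °C. Load equal amounts promptly on one gel.

A band found only in unheated wild type means your first blot was a false negative. Evidence for this effect in such proteins is limited, so use whichever treatment gives the stronger specific band.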